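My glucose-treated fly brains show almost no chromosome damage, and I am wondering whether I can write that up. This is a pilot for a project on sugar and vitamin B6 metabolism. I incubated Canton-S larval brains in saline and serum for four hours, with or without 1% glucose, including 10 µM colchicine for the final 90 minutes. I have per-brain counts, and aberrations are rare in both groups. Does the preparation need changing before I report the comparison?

**Best answer:** A hasty verdict that glucose had spoiled the arrest would make you discard a sound result. Sugar does interfere with colchicine arrest in pyridoxal kinase mutant brains, where 1% glucose leaves somewhat under half of mitotic cells with spindles. Experiments on those mutants benefit from 1.7 mM tyrosine throughout the incubation, which approximately halves the resistance.

Canton-S, however, is wild type. Its brain cells lose their spindles in colchicine even when glucose is present, so you have no reason to supplement the medium or repeat the preparation. Low breakage is also what you should expect, since wild-type brains generally stay below one aberration per hundred cells with or without this much glucose.

Go ahead and work out 100 × aberrations / metaphases brain by brain. A reasonable target for each condition is 800 metaphases from no fewer than eight animals. Report the difference between conditions with a confidence interval. If it is consistent with zero, say that you detected no increase in wild-type brains under these conditions.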